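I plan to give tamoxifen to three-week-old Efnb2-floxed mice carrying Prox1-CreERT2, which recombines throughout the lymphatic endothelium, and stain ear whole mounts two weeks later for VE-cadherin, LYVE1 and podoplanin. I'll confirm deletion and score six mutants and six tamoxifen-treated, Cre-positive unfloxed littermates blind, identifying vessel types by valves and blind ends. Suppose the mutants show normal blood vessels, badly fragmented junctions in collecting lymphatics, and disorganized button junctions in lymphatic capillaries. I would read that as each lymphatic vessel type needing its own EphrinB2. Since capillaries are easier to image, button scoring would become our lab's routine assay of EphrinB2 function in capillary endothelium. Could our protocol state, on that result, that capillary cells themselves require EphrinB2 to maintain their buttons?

If capillary cells need their own EphrinB2 to maintain buttons, deleting it should disorganize those buttons, as in the proposed result. The question is whether capillaries with no such need could end up looking the same.

Tamoxifen and Cre toxicity are covered by the treated, Cre-positive littermates, and scoring bias by blinding. Identifying vessels anatomically avoids relying on markers that might change in mutants. Normal blood vessels argue against a primary blood vascular defect.

However, Prox1-CreERT2 also deletes in the collecting vessels and their valves, and the capillaries drain into those vessels. Collectors with badly fragmented junctions would be expected to leak and transport lymph poorly, and EphrinB2 loss may also compromise the valves. The capillaries would then face altered flow, raised pressure and possibly swollen, inflamed tissue. Buttons remodel in response to their surroundings, and two weeks allows time for that. They may also still be maturing at three weeks, so disturbed drainage could affect their formation as well as their upkeep.

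Thus, a requirement for EphrinB2 confined to collectors could produce fragmented collectors, disorganized buttons and normal blood vessels, which is the entire proposed result. Confirming deletion in capillaries would show that they lost the gene, but not that this loss changed their junctions. More mice would not separate the explanations either. The distinction matters in practice, because the routine capillary assay could actually be reporting collector failure.

Separating the two requires capillary cells that differ in genotype but share the same drainage. Sparse deletion with low-dose tamoxifen provides this. A local requirement predicts abnormal buttons in deleted patches, with normal buttons in intact stretches of the same capillary. A drainage effect predicts that both will look alike, whether normal or disturbed. Deleted cells must be identified by loss of Efnb2 transcript or protein, since a separate Cre reporter can recombine independently at low doses. Patch borders should be scored separately, because ephrins signal between touching cells.

The protocol therefore could not claim a capillary-intrinsic requirement on this result. It should state that lymphatic-wide Efnb2 deletion disrupts collector junctions and capillary buttons, and adopt button scoring as a capillary-specific assay only if the defect follows the deleted cells in mosaic ears.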